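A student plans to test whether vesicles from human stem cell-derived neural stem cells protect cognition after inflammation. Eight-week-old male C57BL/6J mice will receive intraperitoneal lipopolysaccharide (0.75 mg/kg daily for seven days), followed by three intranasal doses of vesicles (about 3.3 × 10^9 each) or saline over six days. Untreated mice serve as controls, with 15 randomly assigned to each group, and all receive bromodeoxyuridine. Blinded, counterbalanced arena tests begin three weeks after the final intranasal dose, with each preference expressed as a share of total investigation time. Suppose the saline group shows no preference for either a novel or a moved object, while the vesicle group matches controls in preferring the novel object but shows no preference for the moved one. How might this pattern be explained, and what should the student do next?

Let's follow a preference score from its source. A mouse has to explore the objects, store what and where they were, retrieve that information, and turn it into extra sniffing, which we divide by total investigation time.

We could lose the signal at exploration if lipopolysaccharide or vesicles made the mice sluggish. But testing comes nearly four weeks after the last injection, well beyond acute sickness, and using a share cancels general differences in activity. Mice would have to explore so little that they barely learned the objects. The vesicle group's normal novel-object preference argues strongly against that, and distance travelled and investigation totals will let us check the saline group too.

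Next comes storage, where the tasks diverge. Recognising an object relies heavily on perirhinal cortex, while noticing its relocation depends more on the hippocampus. Vesicles travelling from the nose can be swallowed, cleared or unevenly distributed, so they might restore one circuit sufficiently while leaving the other impaired. Hippocampal function, including neurogenesis, may also simply recover less readily from inflammation.

Finally, we turn memory into a preference. Relocation is a subtler cue, so we need untreated mice to show a clear preference for the moved object. If they don't, that task tells us nothing about treatment. If they do, the vesicle group's failure is informative, although task difficulty could contribute to the split.

Our likeliest reading is partial protection, with object recognition restored and hippocampus-dependent location memory still impaired. The student should confirm the controls' location preference and compare vesicle and saline groups directly on each task. Then we would count BrdU/NeuN double-positive and doublecortin-positive cells in the dentate gyrus, and compare microglial activation in hippocampus and perirhinal cortex. Persistent hippocampal inflammation or reduced neurogenesis would support this reading and justify testing earlier or longer dosing with a second spatial task.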